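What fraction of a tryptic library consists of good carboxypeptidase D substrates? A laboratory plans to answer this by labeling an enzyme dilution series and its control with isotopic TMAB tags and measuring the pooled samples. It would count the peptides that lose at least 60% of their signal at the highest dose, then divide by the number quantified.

The fraction depends on what each lost signal means. Let a peptide's starting amount be A, its cleaved fraction f, and its signal per unit amount after labeling s. The control gives I₀ = As₀ and the treated sample gives I₁ = A(1 − f)s₁. Hence:

1 − I₁/I₀ = 1 − (1 − f)(s₁/s₀).

This returns f when s₁ = s₀. Laboratory experience, however, shows channel differences unrelated to dose for TMAB peptides with Cys, Tyr or His. Impurities probably deplete their unmodified forms unequally, but whatever the cause, s₁ < s₀ gives apparent cleavage even when f = 0. The effect has no established magnitude to use as a correction.

We therefore assume s₁ ≈ s₀ only for sequences without these residues, accepting some residual scatter. Delete all the others, modified or not, from both numerator and denominator. This restriction is practicable, although its superiority to unrestricted analysis is unproven.

If N peptides remain and G reach the 60% cutoff, report G/N for that subset, give the number deleted, and declare Cys, Tyr and His peptides untested.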